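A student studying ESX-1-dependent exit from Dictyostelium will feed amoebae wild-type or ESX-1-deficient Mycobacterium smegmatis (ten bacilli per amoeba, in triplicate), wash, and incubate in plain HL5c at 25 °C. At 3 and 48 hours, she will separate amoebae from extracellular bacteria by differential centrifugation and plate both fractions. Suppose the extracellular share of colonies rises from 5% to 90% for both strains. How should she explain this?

Let's turn the percentages into ratios. We begin with one bacterium outside for every 19 inside and finish with nine outside for every one inside. That is about a 170-fold shift, equivalent to seven or eight doublings in 45 hours. Can we get there without any exit?

HL5c is a rich broth of peptone, yeast extract and glucose, and we have added nothing to restrain bacteria left after washing. M. smegmatis can grow in it. If we allow a rough doubling time of six to ten hours at 25 °C, we get about 20- to 180-fold growth. Amoebae will graze some of that back, but the potential increase is on the scale of the whole effect.

Now we look inside. Dictyostelium generally kills M. smegmatis, so the intracellular count probably falls. Suppose we start with 5 bacteria outside and 95 inside. Just 20-fold net growth gives us 100 outside, and 90% killing leaves about 10 inside. We have reached roughly 90% extracellular without a single escape. Neither process needs ESX-1, so we would expect both strains to look alike, and any real difference in release could be buried.

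She should therefore explain the rise as most likely extracellular multiplication, helped by intracellular killing. It does not show that the bacteria exit independently of ESX-1, or that much exit occurred at all. We would first inspect absolute colony counts, since a rising total demonstrates growth, and grow each strain in amoeba-free HL5c, ideally conditioned, from the 3-hour extracellular density. We would then repeat with a bacteriostatic antibiotic concentration, for example of streptomycin, shown to hold outside counts steady without affecting intracellular bacteria. A killing dose would destroy the escapees she wants to count. Alternatively, we could wash repeatedly and collect released bacteria over windows much shorter than one doubling.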